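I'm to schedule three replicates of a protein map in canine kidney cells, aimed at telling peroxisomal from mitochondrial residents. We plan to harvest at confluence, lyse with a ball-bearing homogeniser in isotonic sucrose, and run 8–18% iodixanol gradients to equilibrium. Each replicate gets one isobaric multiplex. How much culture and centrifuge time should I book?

The whole calendar rests on sorting by a single physical property. Particles that are alike in that property travel together, however different they are otherwise. Equilibrium banding responds to density, whereas pelleting rate also rises with diameter squared. My mitochondria may well be larger than my peroxisomes yet band beside them, in which case I'd be booking three repeats of the same ambiguous assignments.

After gentle lysis, finely stepped pelleting can separate these two profiles clearly, probably through size. In one human line it does so better than this gradient, with a quarter of the cells and a third of the fractionation time. Laboratories' results are mixed, though, and pelleting followed by denser iodixanol works well in mouse liver. For dog cells I have only a suspicion.

So the first booking is a pilot. I'll clear a lysate at 200 × g and split it between the gradient and nine spins rising to about 120,000 × g, keeping the last supernatant. I'll blot every fraction for both organelles, plus ER and lysosomes, which can shadow peroxisomes and mitochondria respectively during pelleting. Then I'll schedule the replicates around whichever method distinguishes the markers.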